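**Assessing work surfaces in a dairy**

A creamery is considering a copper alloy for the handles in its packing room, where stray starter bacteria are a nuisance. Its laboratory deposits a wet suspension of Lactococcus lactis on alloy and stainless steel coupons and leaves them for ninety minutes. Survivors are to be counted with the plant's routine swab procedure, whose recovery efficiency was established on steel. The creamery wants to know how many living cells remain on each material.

A recovery efficiency established on an inert surface does not carry over to copper. Swabbing and direct contact plating give similar counts on steel, yet contact counts on copper can be 100–1,000 times higher. The probable explanation is that damaged cells can repair themselves when transferred straight to gel, whereas rubbing and elution kill them. Correcting only for cells retained in the swab can therefore greatly understate survival.

The assessment should proceed as follows.

1. Assign separate, equal areas of both materials to swabs and contact plates, with identical exposure, medium and incubation.
2. Plate the entire swab liquid, and record blanks as below detection.
3. Calculate each material's gap, G = mean log10(contact count) − mean log10(swab count). Blank swabs make it a lower bound.
4. Subtract G(steel) from G(alloy) to estimate the copper-specific effect.
5. Report survival separately by method. Contact counts better answer this creamery's question because they include more recoverable cells.

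Revival is inferred rather than proven, and few strains and products have been examined. The size of the gap must be measured for this organism and alloy.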